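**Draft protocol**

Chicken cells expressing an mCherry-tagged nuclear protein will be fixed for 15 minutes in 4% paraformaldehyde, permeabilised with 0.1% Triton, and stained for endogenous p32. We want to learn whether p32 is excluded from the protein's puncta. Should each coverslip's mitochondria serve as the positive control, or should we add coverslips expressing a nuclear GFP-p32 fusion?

**Comments**

The first control sits in different surroundings from the thing being tested. Binding requires an exposed site, and exposure depends on what lies next to it. An abundant HIV envelope protein, for example, can barely stain because one sugar chain shields the antibody's site.

Here, puncta that conceal p32 would seem to exclude it. Take the second option, because a p32 antibody can label mitochondria, nucleoplasm and cytoplasmic clumps and still miss puncta. Whether masking or penetration is responsible is unknown, and anti-mCherry staining would address only penetration.

1. Fuse GFP to the N-terminus of p32 lacking its first 75 or so residues, to avoid mitochondrial import.
2. Express it alone and with the mCherry protein.
3. Stain alongside your samples with the same antibody, using a far-red secondary throughout.
4. Verify that the antibody sees diffuse fusion, then examine GFP-positive puncta.
5. If it tracks GFP in the marked puncta, report negative samples as "no detectable enrichment". Otherwise write "undetermined".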